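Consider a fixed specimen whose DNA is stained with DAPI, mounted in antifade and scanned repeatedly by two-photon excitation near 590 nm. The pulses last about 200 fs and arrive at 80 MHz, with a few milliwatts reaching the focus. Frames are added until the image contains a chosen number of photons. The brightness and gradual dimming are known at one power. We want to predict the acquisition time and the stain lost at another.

At power P, each frame yields signal S ∝ P^s and bleaches at rate k ∝ P^b. For modest losses, reaching a fixed count takes N ∝ P^(−s) frames, so the dose is kN ∝ P^(b−s). Assuming b = 3 and s = 2 makes tripled power fade the stain 27 times faster and triple the dose. Here, however, 1 < b ≤ 2 and s ≈ 1.7, giving 3–9 times faster fading and a roughly unchanged dose of 0.5–1.4 times. Saturation raises this. These exponents are provisional, so fit log k and log S against log P using fresh fields at three or more powers.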